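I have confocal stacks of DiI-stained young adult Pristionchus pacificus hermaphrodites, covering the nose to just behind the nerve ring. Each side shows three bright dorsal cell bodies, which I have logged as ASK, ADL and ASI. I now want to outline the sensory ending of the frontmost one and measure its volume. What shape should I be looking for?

First rename the row, starting from ADL, whose axon alone skips the amphid commissure and forks on entering the nerve ring laterally. Expect it to be the hindmost cell. Counting forward gives ASK and then the putative ADF. The row resembles that of C. elegans, but here ADF takes up DiI and ASI does not, so all three logged names are probably wrong. For your frontmost cell, outline two cilia and their bulbous base, roughly 14 µm behind the nose tip. A single slender ASK outline would miss much of that volume.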